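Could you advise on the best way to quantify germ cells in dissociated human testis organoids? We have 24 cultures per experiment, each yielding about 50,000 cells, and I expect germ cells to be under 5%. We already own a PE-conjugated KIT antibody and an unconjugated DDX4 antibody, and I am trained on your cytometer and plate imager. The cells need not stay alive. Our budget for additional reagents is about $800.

I would use flow cytometry on fixed cells, with intracellular DDX4 as the germ cell marker. KIT alone misses many germ cells, including undifferentiated spermatogonia, and can label somatic cells.

1. Dissociate, filter through 40 µm mesh and count each culture, so you can report germ cells per culture as well as percentages.
2. Transfer to a 96-well V-bottom plate and stain with a fixable viability dye in protein-free PBS for 20 minutes.
3. If you want the differentiating subset, add KIT-PE for 30 minutes on ice. Check first that your dissociation enzyme spares the epitope.
4. Wash, fix in 2 to 4% formaldehyde for 15 minutes, then permeabilize and block in 0.1% saponin with 5% serum.
5. Stain with DDX4 for an hour, titrating from 1:100 to 1:800 in a pilot. Follow with a cross-adsorbed Alexa Fluor 647 secondary at 1:1,000 for 30 minutes, keeping saponin in the washes. The secondary must not recognize your KIT antibody.
6. Acquire the whole sample, gating on singlets that were viable at fixation. Keep the scatter gate generous, as germ cells can be large.

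Cell loss is the main risk, so spin fixed cells at about 600 to 800 g for five minutes, include 1% BSA in washes and leave a little liquid over the pellet. Recovering 20,000 cells at 1% germ cells gives 200 events, or about 7% counting error.

Set gates on pooled spare cells using secondary-only and fluorescence-minus-one controls, plus DDX4-negative somatic cells and, ideally, primary testis cells. The secondary, viability dye, buffers and compensation beads should fit within $800.

Switch to the plate imager if your pilot recovers fewer than about 10,000 cells, germ cells fall below 1%, or DDX4 separates poorly. Spin cells onto a poly-D-lysine-coated optical plate, fix, stain for DDX4 and DAPI, and image whole wells. This usually loses fewer cells and lets you confirm that the signal is cytoplasmic.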